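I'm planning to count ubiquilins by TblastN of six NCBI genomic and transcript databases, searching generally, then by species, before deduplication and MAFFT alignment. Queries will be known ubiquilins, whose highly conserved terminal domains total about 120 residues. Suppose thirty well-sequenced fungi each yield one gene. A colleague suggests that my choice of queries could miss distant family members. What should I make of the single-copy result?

If I imagine that the single-copy count turns out wrong, where would the missing gene have slipped through? Alignment and deduplication only deal with sequences already found, so the blind step is the search. A second ubiquilin could have diverged so far that no query detected it, while the ordinary copy gave a reassuring hit in every species.

How far would it have to go? TblastN compares at the protein level and doesn't depend on gene annotation. About 120 highly conserved residues give it plenty to work with, and the ubiquitin-like domain alone is usually enough to bring up even relatives outside the family, such as ubiquitin. A hidden paralogue would need to have lost recognisable similarity at both ends, although those domains remain recognisable between yeast and animals. That could happen in an odd lineage, but I find it unlikely as a general explanation across thirty fungi. Searching species by species also keeps weaker hits from being crowded off a long results list.

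Could introns or assembly gaps hide a copy instead? Introns can split a genomic match, but the transcript databases help cover that, and well-sequenced fungal genomes leave little coding sequence unassembled. Such accidents would hardly recur thirty times.

I would take the result at face value: these fungi each have one ubiquilin gene, consistent with the single DSK2 of budding yeast. Query choice is unlikely to have lowered the count, so I would report the queries and thresholds and proceed with the alignment.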